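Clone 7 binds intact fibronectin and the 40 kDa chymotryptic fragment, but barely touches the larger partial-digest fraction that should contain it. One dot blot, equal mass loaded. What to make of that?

Most likely the larger fraction contains less of the epitope than you think. A partial digest is a mixture, and its large pieces may mostly come from elsewhere in fibronectin. The familiar 120 kDa chymotryptic cell-binding fragment, for example, lacks both the gelatin-binding region and the main C-terminal heparin-binding region. I wouldn't read anything into one dot blot about a hidden epitope yet.

Equal mass does favor the small fragment, which supplies three times as many copies as a 120 kDa piece. However, intact fibronectin carries an even bigger handicap and still binds, so size alone won't explain it. The next possibility is a bad spot, through an inaccurate concentration, poor retention from the fraction's buffer, or continued digestion by leftover chymotrypsin. Less likely, the epitope is present but masked by the way that fragment folds or adsorbs.

The quickest discriminator is a Western of all three samples, about 1 µg each, reduced and nonreduced, with a total protein stain. Probe a duplicate with an antibody known to recognize the 40 kDa region, if you have one. If neither antibody sees the large bands, they lack that region. If only a minor band lights up, the right fragment is simply scarce. If clone 7 strongly stains a major band, the dot blot suffered from loading or masking. If only the control antibody binds, while clone 7 still detects the 40 kDa band, suspect a cut at or near the epitope.

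Alongside, repeat the dots as duplicate threefold dilutions in a common buffer, with a Ponceau check. If you need fresh material, take a digestion time course, stop it with 1 to 2 mM PMSF, and pool fractions by clone 7 reactivity.

Should it remain unclear, redigest the large fraction. The appearance of a reactive 40 kDa band shows the epitope was there all along, and mass spectrometry of the parent band will establish its coverage. For now, your working assignment to the 40 kDa fragment stands.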